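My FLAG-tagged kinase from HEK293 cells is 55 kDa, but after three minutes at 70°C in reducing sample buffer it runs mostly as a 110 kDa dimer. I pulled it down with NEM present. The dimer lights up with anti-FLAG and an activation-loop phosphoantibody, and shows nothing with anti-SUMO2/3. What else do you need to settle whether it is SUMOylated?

Drive the dimer to monomers with a long incubation in reducing 2× SDS loading buffer, then repeat the SUMO blot. Intact dimers can keep SUMO out of an antibody's reach while FLAG and the activation loop remain exposed.

As a first guess, heat equal bead portions at 95°C for 5, 15, 30 or 60 minutes. Pick the briefest that shifts nearly all FLAG signal to monomer. Beside your usual preparation, look for a new band at 70–75 kDa carrying both FLAG and SUMO, and check its sensitivity to SUMO protease.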